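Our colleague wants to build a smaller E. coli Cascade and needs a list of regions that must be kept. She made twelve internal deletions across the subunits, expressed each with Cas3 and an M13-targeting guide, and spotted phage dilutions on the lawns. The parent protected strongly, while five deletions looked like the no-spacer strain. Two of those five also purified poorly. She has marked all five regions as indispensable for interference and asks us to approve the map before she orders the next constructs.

A map drawn from these plates could label a region indispensable when the complex still works without it. Plaque assays can miss weakened interference entirely, probably because repeated infection cycles overwhelm a partial defence. The parent's strong protection does not guarantee sensitivity at the weak end. Nor does poor purification settle the matter, since a complex that is hard to recover may still act in cells.

Before ordering, she should measure plasmid transformation, where each colony depends on establishment in one cell.

1. Prepare an empty vector, a derivative carrying the protospacer with a functional PAM, and an otherwise identical derivative with a known escape mutation. Use a backbone compatible with the resident plasmids.
2. Induce cas genes and guide before making cells competent, so that complexes are waiting when DNA enters. For lac and ara promoters, start with 1 mM each of IPTG and arabinose. Include the parent and no-spacer strain.
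3. Electroporate separate aliquots with about 10 ng of each plasmid and select for it. Use at least three independent batches.
4. Calculate colonies per microgram, then I = log10(empty-vector efficiency / target efficiency) within each batch to cancel competence differences. Subtract the no-spacer value to correct for plasmid quality.
5. Check that the parent gives I near 2 and that the escape plasmid transforms like the empty vector in every strain.

Any reproducible, target-specific reduction beyond the no-spacer scatter means that some interference survives the deletion. She should score a deletion inactive only if its confidence interval includes zero and excludes about 0.5, or threefold, and repeat ambiguous cases. That margin is a working suggestion, and inactive means undetectable under these conditions. Deletions in Cas6e also need retesting with guides supplied independently of processing.

Evidence for the sensitivity advantage is narrow, so a known weakened variant is a useful check. She can then redraw the map with active, weakened and undetectable categories.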